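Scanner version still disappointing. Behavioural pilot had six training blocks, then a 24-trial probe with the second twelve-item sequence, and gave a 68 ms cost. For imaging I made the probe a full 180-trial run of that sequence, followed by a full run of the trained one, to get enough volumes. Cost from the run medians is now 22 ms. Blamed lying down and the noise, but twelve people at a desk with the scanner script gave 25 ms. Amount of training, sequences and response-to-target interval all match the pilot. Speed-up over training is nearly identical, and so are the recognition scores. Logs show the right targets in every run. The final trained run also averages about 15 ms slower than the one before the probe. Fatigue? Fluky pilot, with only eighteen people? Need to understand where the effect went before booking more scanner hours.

My best bet is that lengthening the probe diluted the effect. The pilot gave people two passes through the second sequence, whereas 180 trials gives them fifteen, and expectations can start shifting away from the old sequence within two or three. The run median then mostly reflects performance after they've adapted. Readjusting to the trained sequence could also contribute to the slower final run, which takes another 7 or 8 ms off the cost if I'm averaging both trained runs as the baseline.

I can test this with the existing logs. I'll plot the scanner and desk data in twelve-trial cycles, then score only the first 24 probe trials against the end of the preceding trained run, and rescore the pilot the same way. If the sequences are second-order, I'll drop the first two trials, which can't be predicted. A cost that starts near 68 ms and shrinks would confirm it. Since people can be slow just after a break, I'll also compare against the same opening trials of the preceding run.

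Fatigue predicts a final run that stays slow or worsens, whereas readjustment should fade over roughly the first three cycles, so I'll score those separately and see how much of the 15 ms remains. The pilot may have been somewhat high by chance, but I'd only pursue that if the early cost is small too. In that case, I'll run the pilot and scanner scripts side by side at a desk, which would also show whether switching at a run boundary matters.

For imaging, I'll get the volumes from several 24-trial probes embedded unannounced within each run, separated by 48 to 72 trained trials. I'll favour the longer gap and model its first three cycles as recovery, keeping them out of the baseline. Each probe should use a different sequence, matched for position and transition frequencies, so that none gets learned. This also helps the imaging contrast, which is currently confounded with differences between runs. I'll aim for probes of roughly 15 to 30 seconds and check that the high-pass filter spares the alternation frequency.

If repeated probes still erode the cost, the fallback is a probabilistic sequence with about 15% deviant targets, analysed as events. Either version gets a dozen people at a desk before I book more hours.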